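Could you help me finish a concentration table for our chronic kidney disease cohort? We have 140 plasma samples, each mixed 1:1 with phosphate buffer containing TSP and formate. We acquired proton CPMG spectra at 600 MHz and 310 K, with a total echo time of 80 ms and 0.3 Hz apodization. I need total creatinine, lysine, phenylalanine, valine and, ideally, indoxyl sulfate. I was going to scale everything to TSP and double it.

That would mislead you twice. TSP binds albumin, and so do your metabolites, whose bound signal CPMG suppresses. Lysine can lose half its area. Under fast exchange the remaining peak broadens accordingly, which lets you estimate the loss.

1. Replace TSP with a reference unaffected by protein, such as a calibrated external signal or your added formate, allowing for endogenous formate. Apply your twofold dilution to obtain visible concentrations.

2. In all 140 spectra, measure the full width at half maximum of formate and one resolved line per metabolite, in Hz. Deconvolve multiplets and overlaps, and look at the fits. Spend your effort here, because being 0.1 Hz out changes a factor by roughly 0.06.

3. Run well-shimmed protein-free standards, including formate, in your buffer at 310 K with 0.3 Hz apodization. Measure the same lines.

4. For every patient and metabolite, compute:

   `Shim = formate width in plasma − formate width in standard`

   `Broadening = metabolite width in plasma − Shim − metabolite width in standard`

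   `Total = Visible × (0.567 × Broadening + 0.9984)`

   Suppose creatinine measures 2.1 Hz against a standard of 1.2 Hz, and Shim is 0.2 Hz. Broadening is 0.7 Hz, so 180 µM becomes 251 µM. Revisit the fit or reference whenever broadening is clearly negative.

5. Apply no separate T₂ correction, since that loss is already included. Incomplete T₁ recovery remains uncorrected.

6. Check against certified reference plasma or methanol extracts of comparable plasma. Your settings match the calibration, but it comes from a single instrument. Expect agreement within roughly 10%, so smaller corrections may not help.

7. Label the table as linewidth-corrected estimates of total concentration. Valine may remain low because it stays flexible when bound. Leave out anything in slow exchange or too overlapped to fit. Indoxyl sulfate binds so strongly that its peaks can vanish, so plan another assay for it.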